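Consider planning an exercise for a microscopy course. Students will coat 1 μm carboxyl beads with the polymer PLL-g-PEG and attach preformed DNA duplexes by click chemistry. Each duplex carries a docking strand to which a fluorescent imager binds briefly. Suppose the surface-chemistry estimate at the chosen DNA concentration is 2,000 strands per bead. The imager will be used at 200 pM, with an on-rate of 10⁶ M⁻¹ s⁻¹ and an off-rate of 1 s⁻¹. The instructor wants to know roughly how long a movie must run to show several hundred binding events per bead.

The usual approach multiplies an estimated site number by the binding rate per site, and its weakness is that the estimate need not reflect what an imager finds. On Dynabeads MyOne Streptavidin C1 saturated with biotinylated linker and then hybridized with docking strands, counting by transient binding (DNA-PAINT) gives about a thousand times fewer sites than nominal capacity. Predictions for those beads require a measured count.

The course, however, uses preformed duplexes clicked onto PLL-g-PEG-coated carboxyl beads. On this surface, DNA-PAINT counts roughly match surface-chemistry estimates. The instructor needs only the right scale, so the ordinary calculation serves.

1. Take N = 2,000 sites per bead. Counts on these beads rise with the DNA concentration used for loading, so this figure belongs with the stated recipe.
2. Find the binding rate for one site by multiplying the on-rate by the imager concentration. Here, 10⁶ M⁻¹ s⁻¹ × 2 × 10⁻¹⁰ M gives 0.0002 events per second.
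3. Multiply by N to obtain the rate for a whole bead. This is 0.4 events per second, or 24 per minute.
4. Allow for occupied sites. An off-rate of 1 s⁻¹ means that a visit lasts about one second, so each site is free almost all the time and no correction is needed. On average, about 0.4 imagers are bound to a bead, and most flashes will appear separately.
5. Divide the desired number of events by the rate. A target of 500 events requires 1,250 seconds, or about 21 minutes.

Individual beads differ in their counts, so students should expect a spread around the predicted value. A modest margin on the recording time accommodates the sparser beads. The instructor should schedule 30-minute movies with 100 ms frames, which should give around 700 events on a typical bead.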